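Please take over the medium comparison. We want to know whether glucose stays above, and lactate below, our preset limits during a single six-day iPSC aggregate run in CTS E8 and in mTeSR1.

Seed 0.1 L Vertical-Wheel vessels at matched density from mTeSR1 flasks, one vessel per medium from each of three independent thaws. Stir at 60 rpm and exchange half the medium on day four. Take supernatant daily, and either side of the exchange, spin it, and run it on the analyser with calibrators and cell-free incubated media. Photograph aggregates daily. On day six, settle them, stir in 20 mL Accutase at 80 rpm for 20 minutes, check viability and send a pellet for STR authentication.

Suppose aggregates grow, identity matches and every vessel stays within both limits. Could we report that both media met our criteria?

The first thing to establish is whether the sampling could miss a breach. Between feeds, growing iPSCs consume glucose and release lactate, so the worst values should occur just before the day-four exchange and at the end of day six. You sample at both points. A hidden excursion would need concentrations to reverse substantially within a day without feeding, which is unlikely in these strongly glycolytic cells.

Aggregates do differ from dispersed cells in that their cores can be short of glucose while the surrounding medium looks adequate. That would matter if you were claiming that every cell was well supplied, but your limits apply to the medium, which a stirred supernatant sample represents well. Spinning removes cells that would keep metabolising in the tube. The two formulations also differ considerably in protein content, which could affect the analyser, but the calibrators and cell-free incubated media should expose any important offset, evaporation or drift.

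I also considered whether moving cells from mTeSR1 straight into CTS E8 could slow growth and make the limits easier to meet. It could, and that would complicate ranking the media by metabolic efficiency or predicting later passages. However, you are asking about one run from this starting culture, and the daily photographs would show that neither medium passed simply because its culture failed. The Accutase step might damage cells or leave clumps, but it follows the final supernatant sample and cannot alter those readings. Likewise, STR matching establishes identity without demonstrating pluripotency, which your claim does not require.

I would go ahead as planned. If the results are as you describe, you can report that both media kept bulk glucose and lactate within the preset limits over a single six-day run, across three thaws, at this seeding density and feeding schedule. I am confident that the risk of that statement misleading anyone is low, because the measurements directly cover the times when failure is most likely.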